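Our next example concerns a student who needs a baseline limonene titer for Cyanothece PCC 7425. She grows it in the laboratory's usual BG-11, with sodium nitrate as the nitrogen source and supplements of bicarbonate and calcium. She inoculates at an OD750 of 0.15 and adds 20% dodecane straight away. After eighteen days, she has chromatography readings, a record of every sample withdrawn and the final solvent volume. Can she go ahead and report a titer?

How well cyanobacteria tolerate a solvent overlay can depend on their growth medium. In this strain, trouble arises when dodecane meets a dilute culture whose only nitrogen source is urea. Growth suffers early and production suffers afterward, which is why such cultures are given about 72 hours before the overlay goes on.

Now look at what she feeds her cells. It is nitrate, on which 20% dodecane barely affects this strain's growth. She had no demonstrated reason to wait, and adding the solvent at once let it capture limonene from the beginning. Her procedure stands.

So she does the ordinary calculation. She multiplies the final limonene concentration in the dodecane by the volume of dodecane remaining, adds the amount removed in earlier samples, and divides by the volume of the culture. For orientation, this strain typically gives about 0.6 to 1 mg/L on nitrate over two to three weeks. She reports her own value with the growth conditions and sets up her next batch the same way.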